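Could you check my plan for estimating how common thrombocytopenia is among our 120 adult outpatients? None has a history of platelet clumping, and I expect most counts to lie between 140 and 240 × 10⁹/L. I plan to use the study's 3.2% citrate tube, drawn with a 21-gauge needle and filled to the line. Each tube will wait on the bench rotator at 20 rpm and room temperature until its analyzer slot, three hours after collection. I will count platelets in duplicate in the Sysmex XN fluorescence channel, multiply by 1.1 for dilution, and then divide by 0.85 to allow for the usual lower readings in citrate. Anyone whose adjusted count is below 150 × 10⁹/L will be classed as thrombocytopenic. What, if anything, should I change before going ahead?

Much of this looks sound to me. A full tube holds nine parts blood to one of citrate, so 1.1 is about right for dilution. The needle is suitable, and the fluorescence channel counts platelets well in this range.

The step I hesitate over is dividing by 0.85. It assumes that your tubes lose 15% beyond dilution, and that everyone's tube loses about the same. Citrate counts tend to fall with time as platelets aggregate, and the loss varies between people. Unless that factor came from tubes rotated for three hours and read on your channel, it may not describe even your average sample.

Does the absence of clumping history reassure me? Not much, since any such history would mostly come from routine EDTA counts, and citrate leaves enough calcium for normal platelets to aggregate. Continuous rotation might encourage that. Fluorescence cannot recover individual platelets from clumps, duplicates share the same loss, and analyzer controls would pass regardless.

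Would the error be large enough to matter? Suppose someone with a true count of 170 retains 70% after dilution is corrected. You would report 170 × 0.70 ÷ 0.85 = 140, a false positive. Someone at 140 who retains 95% would give 140 × 0.95 ÷ 0.85 ≈ 156 and be missed. Those recoveries are illustrative, but your cutoff lies within the range where you expect most patients. With more people just above 150 than below it, even errors that average to zero would probably inflate the prevalence.

I would therefore add an EDTA tube at the same venipuncture, count it in the same channel, and apply the 150 cutoff with neither correction. Three hours at room temperature is acceptable in EDTA. Check a smear on low or clump-flagged samples to exclude EDTA-dependent pseudothrombocytopenia. I am confident this will give a more trustworthy prevalence, though I cannot say how far off the citrate estimate would have been.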